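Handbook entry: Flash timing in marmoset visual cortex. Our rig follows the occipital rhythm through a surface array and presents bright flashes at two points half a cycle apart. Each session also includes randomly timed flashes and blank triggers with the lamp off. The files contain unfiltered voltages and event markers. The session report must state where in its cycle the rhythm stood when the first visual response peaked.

1. Measure the rhythm's frequency f, and take response latency L from the random flashes, because both vary between animals.
2. Cut raw windows ending exactly at onset and at L. This matters most. Zero-phase filtering of whole epochs can make opposite conditions look only tens of degrees apart at L, probably because the later flash response spreads backward.
3. Apply the endpoint-corrected Hilbert transform, which needs no later samples. Fourier transform each window, zero the negative frequencies, double the positive ones, multiply by the complex response of a causal 0.75f–1.25f band-pass, invert, and keep the last angle.
4. Grade the rig at onset only. A later collapse does not show that it missed, and perfect onset phases do not prevent one.
5. Report the causal phases at L, expecting roughly half a cycle between them. Since the filter lags, they cannot establish that the rhythm went undisturbed.
6. Add the mean random-flash response to blank trials and run both analyses, because the leakage explanation is untested on this rig. Zero-phase convergence there requires no reset.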